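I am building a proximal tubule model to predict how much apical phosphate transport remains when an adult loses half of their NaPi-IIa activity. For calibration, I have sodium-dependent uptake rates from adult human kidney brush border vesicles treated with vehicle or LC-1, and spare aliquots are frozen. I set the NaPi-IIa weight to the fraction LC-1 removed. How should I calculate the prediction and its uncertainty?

Remeasure that weight first, because its bias will carry into every prediction. LC-1 also shuts down NaPi-IIb and NaPi-IIc, so your parameter represents total SLC34 activity. It is probably 0.2–0.4 too high, which would exaggerate the predicted loss by around 10–20 percentage points.

Thaw the aliquots and compare vehicle, LC-1 and BAY-767, which is selective for NaPi-IIa, in the same run. Keep DMSO at 1%, stay in the linear phase, and look for inhibition plateaus at or below 100 µM. Let V, S and P be NaCl-minus-KCl uptake with vehicle, BAY-767 and LC-1, respectively.

Give the model three weights: a = (V − S)/V for NaPi-IIa, b = (S − P)/V for NaPi-IIb/c, and c = P/V for everything else. Without compensation, the fraction remaining is 0.5a + b + c.

Compute this per donor and bootstrap over donors within age and sex groups. Also vary the split between a and b, since incomplete BAY-767 block lowers a and cross-inhibition raises it. These weights describe vesicles, so predictions about living kidneys need separate validation.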